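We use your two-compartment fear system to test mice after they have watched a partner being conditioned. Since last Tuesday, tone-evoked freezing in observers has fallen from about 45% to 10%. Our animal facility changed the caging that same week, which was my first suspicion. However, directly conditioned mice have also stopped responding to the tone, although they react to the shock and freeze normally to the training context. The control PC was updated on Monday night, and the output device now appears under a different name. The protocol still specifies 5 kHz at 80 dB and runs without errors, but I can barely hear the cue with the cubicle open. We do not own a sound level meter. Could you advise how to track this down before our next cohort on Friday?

The update has most likely sent the tone to the wrong audio output or reset its volume. Normal shock responses and context freezing show that the mice can still learn, and the faint cue points away from the caging. The 80 dB in the protocol is only a requested level, so a quiet tone need not trigger an error.

Note the current settings, then work through these with the chamber empty, replaying the cue after each change:

- Check where the sound comes from. If it is the PC or monitor, reselect the chamber's output in both the operating system and the conditioning software, then restart the software.
- Check the device and application volumes, including left and right balance. Restore any recorded values, and turn off audio enhancements and system sounds.
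- Play a 5 kHz tone from another program through the same output. If that is strong, check the conditioning software's device assignment and calibration. If it is also faint, reinstall or roll back the audio driver.
- If the amplifier has a standard audio input, feed it from a laptop, starting at low volume. A weak tone here points to the amplifier, cable or speaker.

Please borrow or order a sound level meter today, since you cannot set 80 dB by ear. Your safety office may have one. Measure a continuous tone at mouse head height in both compartments with the cubicle closed, aiming for 80 dB within about 2 dB. A phone app can confirm that the level has risen, but is not reliable for calibration.

If your approval allows, condition two or three spare mice by Wednesday and test the tone in a different context on Thursday. If you cannot verify the level by Friday, postpone the cohort. Flag all sessions since the update, because mice trained with the faint cue cannot be treated as naive again. Finally, pause automatic updates and check the tone before each cohort.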